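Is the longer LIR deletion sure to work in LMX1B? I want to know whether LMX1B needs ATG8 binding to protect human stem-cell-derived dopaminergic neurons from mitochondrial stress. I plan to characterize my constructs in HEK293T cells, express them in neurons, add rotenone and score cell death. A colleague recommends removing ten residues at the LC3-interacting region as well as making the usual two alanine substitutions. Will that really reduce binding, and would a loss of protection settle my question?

Yes, it reduces binding. With LMX1B overexpressed in human cells, the deletion substantially weakens binding to all six ATG8 paralogs, preserves nuclear localization and turnover, and fails to protect against rotenone. The double-alanine mutant binds LC3B and GABARAP-L2 less well, but binds the other four and protects about normally. With that mutant and an LC3B blot alone, you could conclude that binding is dispensable when most of it is still there.

Set the experiment up as follows.

1. Number the core aromatic residue 0. Make one construct with alanines at 0 and +3, and another lacking −1 through +8.
2. Pull down wild type and both mutants with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAP-L1 and GABARAP-L2, and with GFP alone. Covering the whole family is the step that matters most.
3. Blot 5% inputs, and probe for p62 as a positive control. Normalize each signal to its input and the recovered bait, and repeat the experiment.
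4. Call a mutant binding-deficient only if it binds much less to every paralog that wild type binds. Prefer the alanine mutant if both pass, and seek another site if neither does.
5. Check the chosen mutant's abundance, localization and an ATG8-independent activity such as DNA binding.

Lost protection would not settle your question, however. Weak ATG8 binding is the likely cause, since depleting LC3B or GABARAP-L1 lowers wild-type activity on most reporters. But removing ten residues could also harm transcriptional activation directly, even if everything in step 5 looks normal.

The functional difference between the mutants holds in HEK293T cells and in dopaminergic neurons, though the neuronal evidence may extend to only one stem cell line. Take all three constructs into your own line, and use the deletion as your binding-deficient mutant once your blots confirm it.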